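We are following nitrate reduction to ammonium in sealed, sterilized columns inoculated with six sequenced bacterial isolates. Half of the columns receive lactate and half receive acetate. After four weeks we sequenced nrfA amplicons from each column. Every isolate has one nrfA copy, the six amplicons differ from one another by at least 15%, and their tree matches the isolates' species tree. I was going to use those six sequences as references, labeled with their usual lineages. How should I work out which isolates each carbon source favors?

Use the six references with their usual names, as you intended.

In natural communities, nrfA often needs more care. A single gene clade can span several phyla, and one taxon can appear in several clades, so a classifier's votes scatter and many OTUs are called only Bacteria. The remedy there is to put the gene clade in front of every rank. In your columns, though, each isolate contributes one distinct sequence, and the gene tree matches the species tree. There is no conflict for clade labels to resolve.

Filter the reads for quality, remove chimeras, and trim the references to the amplified region. Assign each read to its closest reference, requiring a near-exact match such as 97% identity over the full length. Inspect unmatched reads for contamination or sequencing artifacts.

Then divide each isolate's count by the total assigned reads in that column, and compare lactate with acetate using columns as replicates. Primers may amplify the isolates unequally, so interpret shifts between treatments rather than treating read fractions as exact cell fractions.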